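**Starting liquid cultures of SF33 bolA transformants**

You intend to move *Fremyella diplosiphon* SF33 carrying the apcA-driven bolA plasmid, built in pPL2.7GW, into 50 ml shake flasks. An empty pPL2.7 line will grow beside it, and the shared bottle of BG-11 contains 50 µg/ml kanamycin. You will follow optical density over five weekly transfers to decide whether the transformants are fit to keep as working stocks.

Judging the transformants in that medium would lead you to discard usable lines as inviable. Although SF33 with empty pPL2.7 tolerates 50 µg/ml, the bolA construct cuts its tolerance to under a tenth of that, and the cells lyse at the ordinary dose.

**Remedy.** Prepare a separate bottle at 3.5 µg/ml kanamycin, and treat that as the ceiling. It supports both growth and overexpression. Restart any lysed culture from healthy stock.

**Checks.** Spin down an aliquot each week, since one good passage can mislead. Blue or pink liquid above the pellet indicates phycobiliproteins released by lysis. Verify BolA overexpression at 3.5 µg/ml by immunoblot beside the empty-vector line. This dose may or may not exclude plasmid-free cells, so inoculate untransformed SF33 into the same medium, and monitor plasmid retention in your stocks if it grows.

**Cause.** The mechanism is unsettled. Strong selection might push BolA to lethal levels, or the construct might weaken resistance. The remedy holds in both cases, so establish your working stocks at 3.5 µg/ml.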